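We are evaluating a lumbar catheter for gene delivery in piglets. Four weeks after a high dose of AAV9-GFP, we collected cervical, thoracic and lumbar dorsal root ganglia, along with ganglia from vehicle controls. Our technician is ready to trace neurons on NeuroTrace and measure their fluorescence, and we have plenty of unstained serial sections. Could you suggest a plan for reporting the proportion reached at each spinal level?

Above all, follow the tracing with a search for green neurons that received no outline. In mice, heavy intrathecal dosing can leave intensely fluorescent neurons without Nissl staining and others replaced by satellite cell nodules. Tracing alone could therefore undersell your catheter while concealing injury. Whether your piglets are affected needs checking, as follows.

1. Code the slides. Include DAPI and, if possible, another neuronal marker. Keep GFP unsaturated so that nuclei stay recognizable.
2. Have your technician trace NeuroTrace-stained neurons with visible nuclei while GFP is off. Their number is N.
3. Lay the tracings over GFP. Add untraced cells with a neuron's size and shape and a clear nucleus, labeling them Nissl-negative. List doubtful profiles separately.
4. Log knots of small, crowded nuclei as possible sites of neuronal loss, keeping them out of the neuron total.
5. Derive a single GFP cutoff from identically processed vehicle ganglia. Call the traced positives P and the added positives A.
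6. Report both 100 × P/N and 100 × (P + A)/(N + A) per piglet and level. The adjustment rests on reasoning and has not been validated. Use the extra marker to look for neurons lacking both signals, although injury can weaken it too.
7. Grade adjacent hematoxylin and eosin sections blind as showing no lesions, increased mononuclear cells, or nodules replacing one or several neurons. Wherever there are lesions, state that your percentage refers to survivors.
8. Compare neurons per section and the balance of small and large cells with level-matched controls. The mouse boundary of about 22 µm should not be assumed for pigs. Similar values argue against extensive loss, but quantifying loss takes stereology.

If the tissue is healthy and you add almost nothing, ordinary tracing is enough until the dose, lot, transgene or interval changes.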